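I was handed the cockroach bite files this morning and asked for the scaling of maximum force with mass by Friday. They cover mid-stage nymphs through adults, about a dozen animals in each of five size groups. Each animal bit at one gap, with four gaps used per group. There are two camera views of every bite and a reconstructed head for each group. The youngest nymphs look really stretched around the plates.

My instinct is to compensate those nymphs using the adult force-angle curve. But stretched relative to what? Their optimum might be wider too. If the adults are actually further off their peak, I would lower the exponent when I should raise it.

So I need each group's optimum first. I'll divide forces by the cosine of sensor misalignment, multiply by contact over tip out-lever, and check sensor leverage. Rotating each reconstructed jaw will let me predict force from muscle cross-section, length-dependent stress, pennation and lever ratio, using cockroach muscle constants. I'll fit the angle of optimal fibre length per group by nonlinear least squares, then regress it on mass. Only that can justify pooling.

Then I'll divide every force by its predicted fraction of peak and refit on log axes. I want less scatter, no angle pattern in the residuals, and a trend that survives dropping sparse groups.

I'm assuming full effort, negligible passive force and unchanging muscle properties. The precedent is a single ant species, so I'll ask to retest a few nymphs and adults across gapes.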